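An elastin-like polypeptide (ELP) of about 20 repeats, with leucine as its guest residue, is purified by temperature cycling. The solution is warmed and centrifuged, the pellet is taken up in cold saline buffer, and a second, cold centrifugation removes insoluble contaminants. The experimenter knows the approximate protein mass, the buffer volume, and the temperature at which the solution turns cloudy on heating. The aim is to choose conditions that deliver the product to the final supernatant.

Recovery depends on how much product is dissolved when the cold spin begins. A heating measurement gives the assembly temperature, but dissolution depends on the disassembly temperature. Calling their difference the hysteresis, H, we have:

T(disassembly) = T(assembly) − H.

Gentle cold mixing works only if the buffer is colder than T(disassembly). Leucine ELPs of 80–160 repeats generally meet that condition. For a short chain assembling at 15 °C, however, an H of 15–20 °C puts disassembly at 0 to −5 °C. Chilling then leaves aggregates intact, and the spin discards them. We must therefore limit their formation and break them up mechanically, which makes steps 2 and 4 central.

1. Each heating risks further loss, so reduce cycling. With a histidine tag, lysis in 8 M urea followed by metal-affinity purification can leave just one cycle to do.
2. Aggregates form above the transition, so warm only until they appear, spin promptly, and ice the pellet. Even room temperature can be warm enough.
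3. Precipitation worsens above roughly 0.4 mg/mL, so aim for over 2.5 mL per milligram throughout, and resuspend in ice-cold buffer. Diluting afterward may not undo precipitation.
4. Cooling is insufficient, so bath sonicate on ice before the cold spin. Begin with 30 minutes, replace melted ice, and allow longer for pellets.
5. Spinning hides the aggregates, so examine an unspun aliquot by dynamic light scattering in a prechilled cuvette at 5 °C. Free chains measure under about 10 nm, and aggregates hundreds or more. For crude material, compare a small spin's pellet and supernatant on a gel.
6. If insoluble product remains, add cold buffer and sonicate again.
7. Thawed concentrated stocks can also contain aggregates, so sonicate them too.

These values come from one construct family, without quantified yields, and findings elsewhere are mixed. Verify recovery on a small portion, especially above 1 mg/mL.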